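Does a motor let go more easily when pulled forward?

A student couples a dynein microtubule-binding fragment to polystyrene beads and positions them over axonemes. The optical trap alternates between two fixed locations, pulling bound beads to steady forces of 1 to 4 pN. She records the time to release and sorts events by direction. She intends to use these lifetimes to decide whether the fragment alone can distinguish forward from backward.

Equal final forces do not guarantee a fair test, because a bond may remember how it was loaded. A jumping trap can deliver up to 25,000 pN/s and produce an asymmetry that disappears under slow pulling. Larger samples only measure that asymmetry more precisely.

The student should therefore base her conclusion on slow ramps. With the trap stationary, she sweeps the stage in both directions so that stiffness times speed is 5–6 pN/s. She retains attachments beginning at zero force and fits their last 200 ms to find the true loading rate, r(F). The release rate is

k(F) = r(F)p(F)/S(F),

where p is the rupture-force density and S is the fraction unbroken at F. She bootstraps uncertainties and compares the two force distributions by a Kolmogorov–Smirnov test. The complete nucleotide-free motor domain, which holds more strongly backward, serves as a positive control.

She then superimposes ramp and jump rates for each direction and reports any mismatch as protocol dependence. This check matters because the discrepancy is established for only one fragment, and its attribution to the loading spike is unproven.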